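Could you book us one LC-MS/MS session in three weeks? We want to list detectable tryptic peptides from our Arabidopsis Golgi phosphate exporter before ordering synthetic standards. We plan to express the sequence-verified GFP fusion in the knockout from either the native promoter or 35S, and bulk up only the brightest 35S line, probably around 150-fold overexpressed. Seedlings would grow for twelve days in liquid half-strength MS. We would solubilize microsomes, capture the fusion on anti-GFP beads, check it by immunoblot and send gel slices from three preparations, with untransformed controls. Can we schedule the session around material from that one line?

A seedling making 150 times the usual amount of a phosphate exporter may leak phosphate or distribute it badly, and grow poorly as a result. Yours will spend their twelve days bathed in phosphate-containing medium, though, and need only supply tissue. Somewhat smaller seedlings should be more than offset by the extra protein per gram. Silencing is possible with 35S, but you are selecting on fluorescence, and the immunoblot would reveal a loss before anything reached the instrument.

Inside the cell, some of the newly made fusion may back up in the endoplasmic reticulum. That would matter for a claim about localization or transport, but once you grind the tissue, both ER and Golgi membranes end up in the microsomal pellet. The protein has the same verified sequence in either place. Some copies may lose their GFP or fail to dissolve in detergent, yet abundance gives you room for those losses, and the gel separates intact fusion from free tag.

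By the time trypsin reaches it, the protein is denatured in a gel slice, with little trace of its history beyond covalent modifications. Overexpression could change how fully a site is phosphorylated, and the tag alters one terminal peptide, but neither undermines a list of candidates. Very hydrophobic fragments will tend to stay in the gel, while loops and soluble domains supply most identifications, whichever promoter you use. Proteins that ride along on the beads are distinguished by sequence and by your untransformed controls.

A peptide seen in this enriched material may still be hard to detect at native abundance, but that is what the synthetic standards will help you establish. Additional lines would provide the same sequence again, while three preparations already show which peptides turn up reliably. As for the calendar, I take it you are choosing among established transformants with seed available, since making new ones takes months. Twelve days of growth then leaves nine for capture, blotting and digestion.

Yes, let's schedule the session in three weeks around that one 35S line.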